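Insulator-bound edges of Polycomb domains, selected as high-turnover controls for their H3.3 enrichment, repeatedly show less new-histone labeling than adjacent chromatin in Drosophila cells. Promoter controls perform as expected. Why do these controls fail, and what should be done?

Most likely they were never high-turnover sites. H3.3 tracks turnover across most of the genome, but in cultured Drosophila cells it can peak at insulator-bound Polycomb boundaries, particularly dCTCF sites, where turnover is lower than in neighboring chromatin. Your promoter controls suggest that the labeling works. There are three explanations worth separating:

1. Boundary nucleosomes really exchange more slowly. H3.3 enrichment reflects which variant is deposited and how long it stays, so it may accumulate without rapid replacement, although that mechanism is untested. The fix is to choose controls by measured incorporation.

2. The comparison is misleading. One side of a Polycomb boundary is often active chromatin, which can raise the flank average, and nearby promoters or Polycomb response elements can exchange rapidly too. Orient every boundary from silent to active, score the sides separately, and set aside sites within about 1 kb of a promoter.

3. There are fewer nucleosomes to label, or they are being lost. Insulator binding sites are nucleosome depleted, and fragile particles are sensitive to MNase and extraction conditions. Normalize to input nucleosomes from the same digest, score the neighboring nucleosomes separately from the central gap, and compare light and standard digestion.

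Start with your existing data by plotting H3.3, input, new-histone signal and the new-histone/input ratio around the oriented insulator summits, using fragments of roughly 120 to 180 bp. Group boundaries by the proteins bound within 1 kb, since pooling can hide opposite behaviors, and compare with dCTCF sites away from boundaries, where the mismatch isn't expected. Judge group averages rather than single sites. A dip that disappears in the ratio reflects occupancy. A step down from the active side with no local dip reflects your choice of baseline. A local dip that survives normalization and a change in digestion supports slower exchange.

To confirm that, label for about 20, 60 and 180 minutes in three replicates, with an unlabeled background control. Slow sites should climb gradually while promoters approach a plateau early. Keep growth conditions matched, since replication also deposits new histones. If the result remains ambiguous, use a pulse-chase of tagged H3.3 to measure retention independently.

Meanwhile, use active promoters and validated GAGA factor sites, where H3.3 and turnover rise together, as positive controls and silent domain interiors as low-turnover references. Keep the boundaries as an experimental class, and take the direction of their turnover from the labeling.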